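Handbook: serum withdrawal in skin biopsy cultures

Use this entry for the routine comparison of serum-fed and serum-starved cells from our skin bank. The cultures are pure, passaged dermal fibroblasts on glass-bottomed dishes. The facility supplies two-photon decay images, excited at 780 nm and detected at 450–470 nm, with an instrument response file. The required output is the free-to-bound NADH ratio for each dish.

A slow decay component pools all emitters with similar lifetimes. In keratinocytes that includes keratin, at about 1.5 ns, particularly with excitation at 780–810 nm.

1. Note the cell type. Dermal fibroblasts lack keratin, so these files need no reacquisition or keratin controls.
2. Fit two exponentials convolved with the supplied response, because the instrument broadens the fast decay.
3. Assign the fast amplitude a₁ to free NADH and the slow amplitude a₂ to bound NADH, since the standard reading applies.
4. Compare a₁/a₂ between conditions by dish, because cells sharing a dish are not independent.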